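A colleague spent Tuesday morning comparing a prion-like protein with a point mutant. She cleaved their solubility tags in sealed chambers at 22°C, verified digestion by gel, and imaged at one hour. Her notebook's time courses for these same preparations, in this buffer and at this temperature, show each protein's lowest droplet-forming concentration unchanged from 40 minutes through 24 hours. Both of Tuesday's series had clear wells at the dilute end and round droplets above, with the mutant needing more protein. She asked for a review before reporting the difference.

Her one-hour comparison is sound, and she can report it as planned.

Early scoring misleads when a weakly interacting construct condenses long after its tag comes off. Such a protein can look clear for 10 to 12 hours at concentrations that later give droplets, and it then needs a sealed incubation of at least 12 hours, with all constructs scored together. Here, the notebook shows that both boundaries settle before one hour and stay put through the next day. That record covers the mutant as well as the parent, under the conditions she used, so another overnight wait would add nothing.

She should give each threshold as the interval between the highest clear concentration and the lowest containing droplets, and state the buffer, 22°C and the one-hour incubation. Any fold difference should reflect the width of those intervals. As usual, "apparent threshold" is the appropriate term, since she has not separately established equilibrium. She can conclude that the mutation raises the apparent threshold under these conditions.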